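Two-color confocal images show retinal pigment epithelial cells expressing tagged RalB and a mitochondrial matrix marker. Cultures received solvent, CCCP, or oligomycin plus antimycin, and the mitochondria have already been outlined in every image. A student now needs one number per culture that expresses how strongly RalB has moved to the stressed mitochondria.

Vesicles can deliver RalB beside mitochondria, outside their outlines. Overlap then misses it, and dividing by a surrounding ring can invert the change. Therefore, inspect line profiles for each treatment, and if peaks are offset, score shared neighborhoods throughout.

Threshold both channels and slide a window, sized beforehand on pilot controls, counting mitochondrial (m), RalB (p) and union (u) pixels. Multiply balance, min(m/p, p/m), by coincidence, (m + p)/(2u). Identical masks give 1, while equal, nonoverlapping neighbors still give 0.5. Average the windows containing both signals. Validation is limited, so check distances against locally randomized puncta.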